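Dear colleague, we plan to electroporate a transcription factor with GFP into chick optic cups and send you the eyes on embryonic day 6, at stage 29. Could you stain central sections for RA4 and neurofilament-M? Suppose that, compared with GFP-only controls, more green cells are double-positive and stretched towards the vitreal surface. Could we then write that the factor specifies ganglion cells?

Thanks for sending the design. Your claim would rest on several signs of identity agreeing, which is persuasive only if no other population shows the whole set. Cells in a transient state often do, and are then credited to the familiar type. In virus-infected mouse skin, cells that probably aren't of the macrophage lineage display several macrophage markers and a convincing appearance all at once.

Your signs are linked in just that way. Precursors of every retinal neuronal class pass through a phase of expressing RA4 and neurofilament-M, and young amacrine and horizontal cells migrate vitreally. A factor that merely promoted differentiation, or even favoured amacrine cells, could produce your result.

I suggest that we stain for Hu C/D (1:100), which shows migrating cells well, together with Prox1 (1:5,000), and score the fraction of green cells that are Hu-positive and Prox1-negative. Islet1 would also serve, provided that we keep one marker throughout. With either, the first cholinergic amacrine cells could slip through on day 6, so I would exclude choline acetyltransferase-positive cells, or cross-check with Brn3a, before you write anything about ganglion cell fate.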